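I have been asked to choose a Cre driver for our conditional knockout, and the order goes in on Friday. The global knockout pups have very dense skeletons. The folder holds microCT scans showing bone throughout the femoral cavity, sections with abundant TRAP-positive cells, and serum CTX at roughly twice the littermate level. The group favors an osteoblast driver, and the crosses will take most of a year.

The cavity is full of bone even though osteoclasts are everywhere, which makes me doubt that they work. High CTX does not reassure me, because a huge population of feeble cells could plausibly produce it. I could divide by TRAcP 5b, but a trafficking defect might lower TRAP secretion too and leave the ratio looking healthy.

So the order must wait for a resorption assay. With no usable marrow, I will take spleens from about six pups per genotype, early, since severe mutants may die by three to four weeks. I will grow the cells on bone slices with 25 ng/ml M-CSF and 50 ng/ml RANKL, measure resorbed area and medium CTX, and divide by osteoclast counts from parallel wells.

Beforehand, I will fix a margin from wild-type variability. If osteoclasts form and the confidence interval for the mutant/wild-type ratio falls below it, I will choose an osteoclast driver. If it straddles the margin, I need more pups. If it lies above, I still want calcein evidence of faster formation before choosing an osteoblast driver.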